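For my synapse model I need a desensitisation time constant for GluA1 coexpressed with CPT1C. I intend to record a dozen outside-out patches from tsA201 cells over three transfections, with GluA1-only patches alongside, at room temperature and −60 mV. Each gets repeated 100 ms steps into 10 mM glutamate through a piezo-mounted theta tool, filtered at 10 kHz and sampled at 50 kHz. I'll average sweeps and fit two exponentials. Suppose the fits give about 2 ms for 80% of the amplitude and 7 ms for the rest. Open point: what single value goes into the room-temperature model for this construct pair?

A single time constant should preserve the area under the desensitising current, which is what the amplitude-weighted mean does. Here it is 0.8 × 2 ms + 0.2 × 7 ms = 3 ms.

If that value proved wrong despite clean fits and consistent controls, the first suspect would be solution exchange at the patch. Slow exchange would blunt the peak and lengthen the decay in both groups, and even an open-tip junction current could miss it. However, exchange would need to take around a millisecond to matter much. A well-positioned piezo-driven theta tool typically achieves roughly 0.1–0.3 ms, and 10 mM glutamate activates receptors before exchange is complete. A dominant 2 ms component is also normal for GluA1 at room temperature, which argues against substantial slowing. The 10 kHz filter is far too fast to contribute, and 100 ms amply covers the slow component.

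A second possibility is that the excised receptors are not associated with CPT1C, which resides mainly in the endoplasmic reticulum. Agreement with GluA1-only patches would not reveal this. It would mislead only if CPT1C altered gating in intact cells through an interaction lost on excision, which is unlikely for an intracellular trafficking partner. The patches sample the surface receptors that this construct pair actually delivers.

The value to enter is the weighted desensitisation time constant of about 3 ms, with no temperature correction. It describes entry into desensitisation in saturating glutamate at −60 mV, so deactivation and recovery need their own parameters.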